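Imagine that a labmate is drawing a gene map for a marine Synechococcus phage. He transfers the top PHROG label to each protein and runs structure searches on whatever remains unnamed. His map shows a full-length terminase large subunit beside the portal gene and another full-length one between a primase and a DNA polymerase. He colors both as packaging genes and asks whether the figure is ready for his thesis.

One gene needs attention first. Large terminases usually come one per genome, and his workflow never tests named proteins. Family labels can be wrong, which is reason to check this one without presuming it is. He should run the copy near the primase against pdb70 and read the alignment alongside its neighbors. A shared ATPase domain alone, or conflicting evidence, means "uncertain". Support for a terminase means the label stays. If a broad match and the neighbors indicate the same other function, he should recolor the gene, call that function putative and record the former name.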